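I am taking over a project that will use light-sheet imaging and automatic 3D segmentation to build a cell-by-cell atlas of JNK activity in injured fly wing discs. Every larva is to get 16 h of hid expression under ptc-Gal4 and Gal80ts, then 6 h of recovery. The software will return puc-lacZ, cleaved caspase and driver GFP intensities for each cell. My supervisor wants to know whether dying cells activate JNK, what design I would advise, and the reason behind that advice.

My main advice is to build the atlas from more than one schedule. Segmentation can only measure the reporter present at fixation. With the planned timing, it is high in survivors and strongly reduced in dying cells. With a 6 h pulse and the same recovery, both classes show it. A single atlas would make one schedule's pattern look like a general rule.

First, I'll rear everything at 18 °C and keep the planned group. Second, I'll give another group 6 h at 30 °C followed by 6 h at 18 °C, accepting fewer dying cells to segment. That timing works, though it isn't known to be ideal. Third, I'll fix a group right at the end of the short pulse, when caspases are active but the reporter is largely unchanged. Fourth, each group gets a control without hid, shifted identically. Finally, I'll stain and image them alike, define the domain by GFP, and compare reporter levels in its caspase-positive and caspase-negative cells against the controls. Bright survivors there have experienced Hid themselves, so I can't present them as proof of signaling between cells.

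How well do I know the reason? The dependence on schedule is established, though only qualitatively, and it is enough to justify the design. Its cause is unsettled. During a long pulse, cells might activate JNK and then lose the reporter as apoptosis proceeds. Alternatively, the cells dying by then might really have little JNK activity. The lag after a short pulse is also unexplained: JNK could start late, or the reporter could be slow to accumulate. I'll present these as possibilities, and my advice holds under any of them.

Should the two recovered groups label the same cells, I'll stay with the original timing and limit the claim to what we sampled. Should they differ, as I expect, the atlas becomes a time course with each map tied to its schedule. I'll request microscope time for all the groups.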